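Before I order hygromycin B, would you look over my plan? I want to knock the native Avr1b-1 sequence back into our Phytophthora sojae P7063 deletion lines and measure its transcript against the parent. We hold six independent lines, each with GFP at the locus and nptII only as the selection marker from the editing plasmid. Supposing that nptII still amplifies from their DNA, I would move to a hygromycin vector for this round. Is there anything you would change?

I would change the drug. Hygromycin B appears unsuitable because P. sojae can grow on it, and an nptII amplicon is no reason to abandon G418. In this very background, a knock-out that has lost its resistance and detectable nptII transcript can be selected again with fresh nptII while still PCR-positive. Your effort should go into finding that recipient.

First, passage all six lines on medium without G418. Passaging alone does not qualify them, because some lines remain partly resistant.

Second, inoculate them onto 50 μg/ml G418, with the parent and a known resistant line for comparison. Be strict and set aside anything with even sparse growth. A line that grows weakly and still transcribes nptII will fill your selection plates with false positives.

Third, test the sensitive lines for nptII RNA by RT-PCR. Actin should amplify from each sample, and nptII from the resistant control. Take a line in which nptII is undetectable.

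Fourth, alter the original guide sites in your donor with synonymous substitutions, as Cas9 and the old guide may still be present. Deliver your editing construct and fresh nptII plasmid into protoplasts with PEG, and select on 50 μg/ml G418.

Fifth, in that same experiment, take a share of those protoplasts through the treatment with no plasmid and onto G418. An empty control plate beside colonies on the plasmid plates supports reuse in your line. Should none of the lines give a clean background, turn first to another marker that works in P7063.

Finally, purify the colonies, genotype them for the intended insertion, and confirm Avr1b-1 expression. Correct insertions at this locus are often silent or weakly expressed, in wild-type recipients too, so don't blame that on the reused marker.

Leave hygromycin off the order and start the drug-free plates.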